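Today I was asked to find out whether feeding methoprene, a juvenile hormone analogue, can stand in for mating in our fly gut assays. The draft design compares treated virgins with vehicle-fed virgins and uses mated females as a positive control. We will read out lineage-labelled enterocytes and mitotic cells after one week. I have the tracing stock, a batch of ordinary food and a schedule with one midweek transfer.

Everything here is measured against the vehicle-fed virgins, so my first job is to make sure their guts are quiet. Sharing a food batch will not ensure that. Virgins can end up living on a microbial film even with preservative present, while mated females' larvae probably keep it down. The stress pushes stem cells to divide. With an inflated baseline, both methoprene and mating could look inert. Worse, treated virgins might match mated females merely because their food went bad. More dissections would fix neither error.

Before using any compound, I will rehearse the week with virgins on vehicle food, keeping the planned fly numbers, incubator and transfer day. Each day I will look for a wet shine or mucus. Clean food and low turnover would mean the recipe can stay.

Otherwise, all three groups get 3 g/L Nipagin in place of 1.5 g/L. Both additives bring solvent, so I must balance the total. I will also replace everyone's food on alternate days, and more often if needed. The doubling is a rule of thumb, and nobody has handed me a dose curve or an identified microbe. I will accept it only if the film stays away and untreated flies live and lay as usual. My write-up should mention that it may alter the microbiota.

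My scoring sheet needs a surface entry for each vial at each change. I am deciding in advance to reject filmed vials and list rejections by treatment. Dissections will happen at matched times, and each vial will contribute one value to the ratios.

A resting midgut takes about a month to renew, so my controls should have little new tissue at one week. If they have lots, I will repeat all groups with and without the precautions to see whether the baseline falls and differences appear. If even mated flies stay low on clean food, I will question mating success, timing and the stock. I will call methoprene ineffective at this dose only with quiet controls, a working positive control and confidence limits that exclude a useful increase.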